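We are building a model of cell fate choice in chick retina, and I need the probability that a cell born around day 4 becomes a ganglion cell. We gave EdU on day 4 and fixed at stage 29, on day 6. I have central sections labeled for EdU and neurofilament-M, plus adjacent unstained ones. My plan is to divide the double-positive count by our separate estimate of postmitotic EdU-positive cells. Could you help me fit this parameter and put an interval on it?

Neurofilament-M is expressed transiently by precursors of every neuronal class in early chick retina. Your numerator therefore mixes fates and would inflate the probability, probably substantially, although the excess is unmeasured. Neither RA4 nor selecting inward-migrating or vitreal cells removes that mixture, so recount before fitting.

On the adjacent sections, detect EdU with Islet1 (starting at 1:50) and Prox1 (1:5,000). Include choline acetyltransferase (ChAT), because day 6 cholinergic amacrine cells are also Islet1-positive and Prox1-negative. Collect thin confocal planes spanning the retinal wall at a fixed location 50–600 µm from the optic nerve head. On a spare section, make sure Islet1 and AP2α label separate cells.

For each embryo, use equal retinal lengths to calculate:

p = (EdU-positive, Islet1-positive cells lacking Prox1 and ChAT) / (postmitotic EdU-positive cells)

Average these values and bootstrap whole embryos for the interval. That interval omits misclassification, and these markers have not been verified by lineage tracing. Refit with Brn3a counts, which may run low, to see whether your model's conclusions hold.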